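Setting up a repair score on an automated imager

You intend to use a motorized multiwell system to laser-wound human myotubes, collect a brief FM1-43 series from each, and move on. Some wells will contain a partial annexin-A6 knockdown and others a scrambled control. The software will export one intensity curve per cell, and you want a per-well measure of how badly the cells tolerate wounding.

Avoid a simple pass-or-fail threshold. Expect around half the knockdown curves to be unclassifiable, even though most of the wounded knockdown cells, and few controls, detach within the hour. Counting definite failures can miss much of that difference.

Allow repaired, unrepaired and undetermined calls, starting from control wells with and without calcium. Use gridded glass-bottom wells, save the coordinates of targets and unwounded neighbors in both groups, and program a return one hour after wounding. Make sure the software records a vanished cell as missing instead of discarding it as a tracking error. Stain for viability, then compare the fraction lost across independent runs.

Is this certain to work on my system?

No. The pattern is established in one immortalized line with one shRNA, and findings vary from lab to lab. Loss could also reflect weak adhesion, so it does not prove failed resealing.

Run a pilot plate. Drop the attachment score if unwounded cells disappear or dead ones remain. If curves are ambiguous and excess loss follows only wounding, export loss, viability and all three calls.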